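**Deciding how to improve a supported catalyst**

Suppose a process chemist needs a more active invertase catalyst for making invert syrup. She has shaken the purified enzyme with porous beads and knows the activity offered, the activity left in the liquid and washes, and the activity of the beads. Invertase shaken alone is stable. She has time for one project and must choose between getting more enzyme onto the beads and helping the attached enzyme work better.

Her choice requires protein measurements. Agitated beads can inactivate dissolved invertase despite the stable control. Treating all vanished activity as bound could roughly double yield and halve effectiveness, making poor attachment resemble poor performance. The error's size is uncertain, so she should calculate both ways.

After excluding precipitation, she subtracts protein in the liquid and washes from protein offered to obtain bound mass. Yield is bound mass divided by mass offered. Effectiveness is bead activity/(bound mass × initial specific activity). Low yield favors improving attachment, while low effectiveness favors improving the attached enzyme's performance.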